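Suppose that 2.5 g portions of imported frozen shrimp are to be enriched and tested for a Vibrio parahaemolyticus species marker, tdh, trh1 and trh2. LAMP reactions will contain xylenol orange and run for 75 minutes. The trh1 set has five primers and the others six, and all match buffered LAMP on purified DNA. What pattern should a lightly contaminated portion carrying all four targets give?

Begin by separating what is sought from what is seen. If the visible response has a requirement of its own, activity that fails to meet it goes unrecorded. Thus a bacterially made protein can test clean on an endotoxin receptor and still activate immune cells, probably because its contaminants act through a different receptor.

Here amplification is sought, but yellow appears only when the pH falls from about 8.5 to below 6.7. Four yellow tubes are therefore not assured, and a gene that is present may be recorded as absent. Watch trh1 especially. Such a set can lag in shrimp, although its missing loop primer is an untested explanation.

A single target can amplify without changing colour in real extracts, and neither purified DNA nor a yellow species tube excludes this. Validate each target in replicate target-free portions, spiked in tenfold steps from 1 to 10,000 CFU before enrichment. Compare colour, a gel of the same reactions, and buffered LAMP. A ladder without yellow identifies readout failure. Whenever the species marker is positive, retest weak or unvalidated colour-negative targets by buffered LAMP or qPCR.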